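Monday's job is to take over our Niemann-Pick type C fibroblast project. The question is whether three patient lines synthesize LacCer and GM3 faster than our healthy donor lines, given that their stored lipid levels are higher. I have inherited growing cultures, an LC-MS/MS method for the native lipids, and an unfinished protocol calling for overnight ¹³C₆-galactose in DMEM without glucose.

That medium presumably aims to protect enrichment, but fibroblasts run poorly on galactose. Removing or merely lowering glucose is reported to cost much of the labeling, so I'm rewriting the recipe as 25 mM glucose plus 2.5 mM labeled galactose. The claim is only qualitative, and spare wells at 0, 5 and 25 mM can test it over 24 hours.

My acquisition list needs both +6.02 and +12.04 precursors, added together afterward. The tracer also feeds UDP-glucose, making doubly labeled molecules the clear majority of labeled product even in high glucose.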